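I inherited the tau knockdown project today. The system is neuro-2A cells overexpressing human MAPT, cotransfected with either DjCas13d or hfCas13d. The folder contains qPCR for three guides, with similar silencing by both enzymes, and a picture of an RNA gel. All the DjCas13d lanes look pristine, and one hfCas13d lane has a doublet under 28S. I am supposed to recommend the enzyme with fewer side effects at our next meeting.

My first impulse is to strike off hfCas13d. But what does that doublet measure? It shows cutting of one substrate, which CasRx derivatives may favor. DjCas13d can upset hundreds of genes without producing it. Even as a tiebreaker, this gel could steer me wrong.

I need to see what happens to an innocent mRNA, so I will move both enzymes into our tagged 2A-mCherry vector. Each gets the same MAPT spacer on its native direct repeat, plus a non-targeting control, with four wells per condition. At 48 hours I will take fixed-exposure images and repeat the qPCR.

My number for each enzyme is (targeting fluorescence − background) / (its non-targeting fluorescence − background). If silencing still matches, closest to one wins, provided the two-way ANOVA supports an enzyme-by-guide interaction.

Dose could fool me too. I will blot the tag in control wells and titrate the worse enzyme down unless it is already scarcer.

I suspect hfCas13d will come out ahead, although that expectation rests on few targets. If I cannot separate the ratios, I will request triplicate RNA-seq.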